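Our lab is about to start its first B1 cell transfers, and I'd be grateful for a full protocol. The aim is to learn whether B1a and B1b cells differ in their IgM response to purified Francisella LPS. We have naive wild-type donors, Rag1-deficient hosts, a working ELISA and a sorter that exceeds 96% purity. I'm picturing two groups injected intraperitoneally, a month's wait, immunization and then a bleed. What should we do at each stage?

The most important addition is a final census of both subsets in every host. Despite purity like yours, mice that receive B1a cells can end up with B1b cells too, while producing specific IgM comparable to that of the B1b group. Matching titers would then look like proof of equal responses without being so. Other labs' results on this are divided, which is why you should check your own mice.

1. Sort peritoneal B1a and B1b cells, and record the composition of each preparation.
2. Deliver 5 × 10^5 cells per host intraperitoneally, and wait four weeks.
3. Give 100 ng purified Francisella LVS LPS in 200 μl PBS by the same route, leaving some hosts in each group unimmunized.
4. After seven days, assay serum for specific and total IgM.
5. Lavage each host twice with 2 ml PBS, and count the live cells.
6. Identify B1 cells as CD19-positive, CD43-positive, CD23-negative, IgM-high and IgD-low or negative. Split them at a CD5 threshold taken from an isotype control.
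7. Multiply the live count by each subset's fraction of live cells, and compare the resulting composition with your record from step 1.

When the hosts still match their input, you can compare the groups directly. When even the unimmunized hosts are mixed, try including a few congenically marked B1b cells in the B1a preparation to see whether they outgrow it. When only immunized hosts are mixed, suspect either activation-induced loss of CD5 or antigen-driven outgrowth, and try that same experiment.

Avoid settling a mixed result with a correlation. If B1b cells make most of the antibody, the group comparison flatters B1a cells. If B1a cells respond and then lose CD5, the final counts flatter B1b cells. For mixed hosts, state what each transferred population yielded and withhold credit from either subset.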